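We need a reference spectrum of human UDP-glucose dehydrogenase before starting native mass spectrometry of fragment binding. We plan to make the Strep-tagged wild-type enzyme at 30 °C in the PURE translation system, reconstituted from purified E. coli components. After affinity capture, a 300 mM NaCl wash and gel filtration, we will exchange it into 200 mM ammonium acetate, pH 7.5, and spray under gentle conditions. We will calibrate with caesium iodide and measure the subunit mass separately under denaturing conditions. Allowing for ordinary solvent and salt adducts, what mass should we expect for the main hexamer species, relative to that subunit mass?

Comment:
Six times the subunit mass is our starting point, and it would shift only if something travelled with the folded enzyme and fell off on denaturation. The obvious candidates are NAD(H) and UDP-sugars. This enzyme has sites for both, and a tightly held ligand such as the feedback inhibitor UDP-xylose could survive purification from cells that make it. Our protein, though, never sees a cytoplasm. PURE supplies purified translation machinery, amino acids, nucleotides and an energy system, with no added NAD or UDP-sugars and no intended pathway to make them. Trace contamination is unlikely to fill most of the sites.

We should still consider what the mixture does contain. UTP is plentiful, some UDP will form, and either might visit the nucleotide-sugar pocket. We would expect such partial ligands to exchange readily and be lost during the salt wash, gel filtration and buffer exchange. Magnesium and polyamines should mostly go the same way, and the enzyme needs no structural metal. Ribosomes and translation factors should be removed by affinity capture and sizing, while any survivors would give distinguishable signals.

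Then there is the chain itself. Without deformylase or methionine aminopeptidase, it will probably retain its initiating formylmethionine, and it carries our Strep tag. Both matter when comparing against a database sequence, but both are already included in the denatured mass we will measure. A covalent catalytic intermediate would require substrate that we have not supplied.

Finally, we can ask whether the unliganded protein will assemble. The wild-type enzyme forms a trimer of dimers without needing bound cofactor, and near-neutral ammonium acetate with gentle spraying should preserve it. Dilution may give us some dimers or tetramers, but those would change the distribution of species while leaving the hexamer's mass alone.

We therefore expect, with high confidence, an unliganded hexamer at six times the measured subunit mass, roughly 340 kDa depending on the tag and linker, plus the usual small adduct excess. We can record the reference as planned.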